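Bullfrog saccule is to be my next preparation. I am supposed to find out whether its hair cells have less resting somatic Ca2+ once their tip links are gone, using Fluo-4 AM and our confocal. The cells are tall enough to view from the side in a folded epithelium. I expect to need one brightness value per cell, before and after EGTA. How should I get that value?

The obvious choice is a whole-cell outline, but chick cochlea gives me reason to check it. There, breaking tip links before loading takes away roughly half the lower-soma signal. The punctate top seems to stay lit, for whatever example images and single-cell profiles are worth. A similar patch here would dilute my effect. I can't assume that any of this carries over to frog vestibular cells.

I'll begin with 10 µM dye for 15 minutes at room temperature and a wash of at least 15 minutes, looking for diffuse basal fluorescence. With the gain below saturation, I'll plot bundle-to-base profiles in several cells and place a provisional box on the lower half, clear of puncta.

After baseline images, I'll give 5 mM EGTA in Ca2+-free solution for 5 minutes, return to normal Ca2+, and image those cells again. Another saccule will get sham solution changes. I need upper, lower and whole-soma values from both.

Should neither half dim beyond sham, I'll check transduction and loading. If the halves fall together, I'll use whole cells. If the lower falls further, that becomes my measurement.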